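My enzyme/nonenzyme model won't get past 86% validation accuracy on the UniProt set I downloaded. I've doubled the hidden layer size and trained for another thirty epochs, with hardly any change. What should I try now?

Try better input features, since more capacity and training haven't helped. If you're using composition or one-hot encoding, switch to mean-pooled embeddings from a frozen ESM-2 model (650M, or 150M if memory is tight) and fit logistic regression.

If that also stalls, suspect the labels, because a missing EC number doesn't make a protein a nonenzyme, even in well-annotated Swiss-Prot entries. Without looking at predictions, grade all negatives as enzyme, likely enzyme, uncertain or supported nonenzyme using current names, families, reactions and Gene Ontology terms. Then read the 50 most confident mistakes. If many are mislabelled, or false positives are enriched in the enzyme grades, rebuild from Swiss-Prot entries graded the same way, dropping fragments and requiring a recognized noncatalytic role for training negatives. Validate with and without the uncertain group, since supported nonenzymes may be easier. If the labels hold up, fine-tune the last few ESM layers.

Check your class balance too, as 86% could simply be the majority class, and track MCC alongside accuracy. Split by clusters at 30% identity, which may lower the score but better reflects performance on new families.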